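Can a cell be present and still miss the roll call? In tumours, after vaccination against one of the body's own proteins, some responding T cells escape the probes designed to bind their receptors. Those receptors are probably too sparse or weak to hold on.

Sensory neurons given a large dose of a fluorescent gene can also go missing. Some of the brightest lose the dye that identifies them as neurons, perhaps through overloaded protein production. In both settings, the condition under study undermines the means of counting.

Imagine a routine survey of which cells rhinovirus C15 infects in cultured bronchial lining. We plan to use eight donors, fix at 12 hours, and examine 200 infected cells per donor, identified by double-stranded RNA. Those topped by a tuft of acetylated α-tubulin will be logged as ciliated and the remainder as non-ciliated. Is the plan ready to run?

The tuft does the job of the probe or the dye, and it must survive infection for the tally to be right. Any cell that loses it will be entered in the wrong column, making the virus seem less selective than it is. Eight donors would only repeat the error.

The plan needs another stain. Within 12 hours, rhinovirus C can clear tubulin from the tops of ciliated cells while sparing FOXJ1, a nuclear marker of their lineage. Use FOXJ1 to decide cell type, tracing each infected cell to its own nucleus, and log cilia separately. This loss is not seen consistently across laboratories, so check it: compare the share of FOXJ1-positive cells without tufts among infected cells, their uninfected neighbours and mock cultures.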